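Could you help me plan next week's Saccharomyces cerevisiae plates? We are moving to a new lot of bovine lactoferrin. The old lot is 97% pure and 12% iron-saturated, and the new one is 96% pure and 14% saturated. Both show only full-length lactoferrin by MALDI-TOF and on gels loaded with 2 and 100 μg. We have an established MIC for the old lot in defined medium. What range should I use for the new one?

A quick estimate from empty iron sites can miss by an order of magnitude when one product is rich in fragments and the other is largely intact. Removing iron from the intact one does not close that gap. Your spectra and heavily loaded lanes, however, show intact protein in both lots, so the ordinary estimate is reasonable here.

1. Multiply purity by the unsaturated fraction. The old lot gives 0.97 × 0.88, or about 0.85, and the new lot gives 0.96 × 0.86, or about 0.83. Twofold dilutions cannot resolve such a small difference, so expect the same MIC.
2. Make fresh stocks of both and measure their protein concentrations.
3. Centre the series on your established MIC, with three twofold steps on either side.
4. Run the lots side by side with the same medium, inoculum and endpoint. Include growth and sterility controls, and repeat on separate days.
5. Accept the new lot if the MICs agree within one dilution.

You do not need iron-depleted or iron-loaded portions for this changeover.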